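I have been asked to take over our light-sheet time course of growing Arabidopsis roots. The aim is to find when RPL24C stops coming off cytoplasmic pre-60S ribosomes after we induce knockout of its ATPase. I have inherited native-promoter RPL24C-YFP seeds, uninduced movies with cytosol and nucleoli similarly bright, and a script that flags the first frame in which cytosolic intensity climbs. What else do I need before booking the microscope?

That cytosol is bright before anything has been induced. I would be measuring free plus bound RPL24C, and in Arabidopsis this total drops during a block. The script assumes the yeast and human rise, so it would miss the event.

I need YFP-NOG1-1, which is normally nucleolar and, by inference from yeast, is released only after RPL24C. I will check its baseline, hold the settings constant, and track background-subtracted cytosolic gain against uninduced roots. Then I will confirm RPL24C retention by mass spectrometry of cytosolic 60S fractions.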